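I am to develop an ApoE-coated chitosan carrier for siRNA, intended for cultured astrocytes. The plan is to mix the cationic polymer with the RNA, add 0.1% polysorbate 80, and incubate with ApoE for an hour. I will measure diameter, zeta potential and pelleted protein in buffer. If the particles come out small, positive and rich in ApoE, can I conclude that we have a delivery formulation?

Everything on my list describes the starting material, whereas the conclusion concerns what it will accomplish. Whenever further steps separate the two, an object can keep its healthy appearance and be unable to finish the job. Drug-arrested Leishmania parasites can exclude a death stain and still fail to regrow, since an intact membrane is only part of what division takes.

My equivalent of the unstained parasite is a tidy particle that has yet to face medium or enter a cell. I could approve a useless carrier, so I could claim only that it assembles and binds ApoE.

There is a specific reason for doubt. With polyethyleneimine (PEI) and hydrophobic nylon-3 polyplexes, this precoat, borrowed from solid nanoparticles, increases ApoE binding but virtually eliminates uptake by glioma cells. Size and charge can look normal throughout. Breakup in medium is a possible explanation. For chitosan and astrocytes, I have only a suspicion.

I'll make direct coating my starting method, with 12.5 µg/mL ApoE for an hour. That helps PEI slightly and the hydrophobic polymer more, so I won't promise much. Then I'll compare uptake by flow cytometry against uncoated, polysorbate-only and polysorbate-plus-ApoE particles and free siRNA, quenching surface fluorescence with trypan blue.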